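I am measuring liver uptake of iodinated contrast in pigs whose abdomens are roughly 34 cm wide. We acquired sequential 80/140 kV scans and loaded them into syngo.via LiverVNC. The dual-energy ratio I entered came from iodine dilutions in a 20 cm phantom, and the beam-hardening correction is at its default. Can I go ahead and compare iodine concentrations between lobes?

Yes, keep those settings. Trouble arises when calcium is put through this correction, which resizes the ratio by an amount suited to iodine. Ratios can grow with size in sequential scans and shrink in split-filter scans, so calcium work needs that trend measured first. Abdominal calcium can otherwise read a fifth low or, with a split filter, saturate either way.

Your target is iodine and your ratio comes from a head-sized phantom, exactly as the software expects. Place regions in each lobe, avoid large vessels, and compare the reported concentrations.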